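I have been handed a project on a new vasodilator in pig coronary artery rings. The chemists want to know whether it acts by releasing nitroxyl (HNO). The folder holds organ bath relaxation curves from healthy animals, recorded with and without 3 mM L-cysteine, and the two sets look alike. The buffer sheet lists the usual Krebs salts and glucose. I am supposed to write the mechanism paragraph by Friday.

Before I write "not HNO", I need to know whether these baths could have detected it. I see no chelator and no known donor. In healthy rat mesenteric arteries without a chelator, 3 mM cysteine can miss even Angeli's salt, minutes after being added, and EDTA restores the inhibition. Copper may convert HNO to NO, which cysteine does not block, although that is unproven. The evidence covers one donor in that tissue, so I must check pig coronaries myself.

Friday's paragraph will give the buffer composition and say "inconclusive". Then I will include about 26 µM EDTA throughout and run our compound beside Angeli's salt, each with and without 3 mM cysteine added five minutes earlier.

I will calculate control pEC50 minus cysteine pEC50, and the change in maximum, with confidence intervals. A rightward shift or a lower maximum counts as inhibition. If both agents are inhibited, HNO is supported but unproven, since cysteine can react with other dilators. Inhibition of Angeli's salt alone argues against extracellular HNO. If neither is inhibited, my assay has failed.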